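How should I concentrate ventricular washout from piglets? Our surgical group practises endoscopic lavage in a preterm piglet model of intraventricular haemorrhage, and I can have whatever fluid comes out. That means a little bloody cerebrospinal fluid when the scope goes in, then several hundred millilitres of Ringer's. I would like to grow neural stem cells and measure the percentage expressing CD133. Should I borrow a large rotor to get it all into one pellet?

The usual instinct is to pellet every drop, but more fluid need not give a richer culture. With haemorrhage in preterm human infants, the undiluted first draw grows into cultures that are roughly two thirds CD133-positive, while washout gives less than half that proportion, even after three passages. Shed germinal zone cells may collect in the standing fluid and leave with it, though that explanation is untested.

Take your first fluid into its own syringe, with minimal suction, before the Ringer's starts. Spin it alone for 10 minutes at 370 × g. Plate on Matrigel in DMEM/F12 containing N2, B27, nonessential amino acids, antibiotics, 2 µg/mL heparin, 10 ng/mL LIF and 20 ng/mL each of EGF and FGF2. Replace the medium after one to two days.

The human evidence is sparse and may not carry over to pigs. Grow some washout separately from each animal, then compare the pairs at passage 3 with an antibody validated for porcine CD133. A single combined pellet would make that check impossible.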